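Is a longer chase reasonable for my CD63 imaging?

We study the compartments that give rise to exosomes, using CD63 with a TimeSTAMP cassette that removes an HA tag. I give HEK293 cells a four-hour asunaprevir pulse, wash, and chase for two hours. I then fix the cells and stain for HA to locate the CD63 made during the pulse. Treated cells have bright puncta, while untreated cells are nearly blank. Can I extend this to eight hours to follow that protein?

Most people would simply add later time points to the same pulse and wash, and that is the right move here.

Asunaprevir washout causes trouble when someone loads extracellular vesicles with an NS3-linked fusion and expects it to release its cargo after isolation. Those vesicles remain almost wholly uncleaved despite prolonged warming, so they should be made without the drug. You are staining cells for protein that kept its tag during the pulse. Nothing in that readout depends on cleavage inside a purified vesicle, and the inhibitor is what creates your labeled population.

Pulse parallel coverslips for four hours, wash several times with warm medium, and fix at zero, two, four, and eight hours. Stain them together for HA and an endosomal marker, then image with identical settings. Include a never-treated coverslip to define background and a continuously treated one to show how signal accumulates without washout. Quantify both total HA per cell and its overlap with the marker, allowing for some continued labeling while the drug clears.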